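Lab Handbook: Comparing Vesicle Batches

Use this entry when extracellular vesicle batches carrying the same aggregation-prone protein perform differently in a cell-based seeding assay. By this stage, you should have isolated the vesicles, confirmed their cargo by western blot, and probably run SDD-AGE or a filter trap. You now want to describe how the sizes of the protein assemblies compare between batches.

Fix unlysed vesicles with mild glutaraldehyde, then compare them by SDS-PAGE and blotting. SDD-AGE retains only detergent-resistant assemblies and blurs small oligomers, while filter traps favor large aggregates.

1. Suspend vesicles in PBS, because Tris consumes the cross-linker. Equalize the target protein, whose share of total protein can vary severalfold.
2. Include both vesicles and lysate from cells containing only soluble target. The lysate should stay monomeric, but the vesicles may smear, so lysate alone would understate your background.
3. Before any detergent, combine 10 µL of sample with 5 µL of fresh 0.015% glutaraldehyde for 15 minutes at 37°C. This 0.005% treatment links subunits that SDS would separate.
4. Add 1 µL of 1 M Tris-HCl, pH 8, to stop the reaction.
5. Denature, run a 4–12% Bis-Tris gel, and wet-transfer to PVDF for immunoblotting. Keep the gel's top, because large multimers stay there.
6. Compare monomer, oligomer, and larger fractions across independent batches. Experience with this method is limited, so titrate glutaraldehyde for each new protein until oligomers appear while the soluble lysate stays monomeric.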